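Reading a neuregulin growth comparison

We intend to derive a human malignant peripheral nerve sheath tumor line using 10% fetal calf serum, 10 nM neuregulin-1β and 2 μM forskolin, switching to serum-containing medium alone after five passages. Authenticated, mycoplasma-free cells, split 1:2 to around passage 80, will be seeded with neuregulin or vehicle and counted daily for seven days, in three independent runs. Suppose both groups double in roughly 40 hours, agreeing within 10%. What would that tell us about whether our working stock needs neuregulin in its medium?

I start with what the counts measure, which is cell division minus cell loss. If these cells needed added neuregulin, I would expect the vehicle group to slow or die. If they didn't, I would expect both groups to keep expanding. A 40-hour doubling time gives about four doublings in seven days, enough to expose a substantial requirement.

Could leftover neuregulin be sustaining the vehicle group? It was withdrawn after passage five, and roughly 75 subsequent 1:2 splits would have removed any meaningful carryover. That long period of growth without it is itself strong evidence.

I also wonder whether serum factors, or neuregulin made by the cells, could already be saturating the relevant growth pathways. That is plausible and could hide a response visible in low serum. It would matter if I were claiming independence from ErbB signaling, but the working stock will have the same serum and the same secretions, so it doesn't change the choice of medium. Likewise, prolonged culture may have selected cells that manage without the supplement. That limits what I could say about the original tumor or early passages, but the selected cells are the stock being asked about.

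I would conclude that the working stock does not need added neuregulin in medium containing 10% fetal calf serum, and that 10 nM gives no growth benefit within the roughly 10% agreement observed. I would continue maintaining it in serum-containing medium alone.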